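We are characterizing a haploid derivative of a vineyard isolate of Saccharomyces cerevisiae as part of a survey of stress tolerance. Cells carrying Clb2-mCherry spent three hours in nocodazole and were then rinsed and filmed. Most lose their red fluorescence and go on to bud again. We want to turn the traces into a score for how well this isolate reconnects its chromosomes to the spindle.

Begin with what produces a falling trace. Clb2 disappears when APC/C becomes active, either because attachment has satisfied the checkpoint or because the cell slips past a checkpoint that is still signalling. Thus:

N(degrading) = N(satisfied) + N(slipped).

If a fraction s of degrading cells slipped, counting them all inflates your score by 1/(1 − s). Rinsing does not make s zero. In laboratory yeast released from long arrests, s can exceed one half, which more than doubles the score. Its value in your isolate is unknown, and Clb2 cannot supply it.

To measure s, film Mad2-GFP alongside Clb2 from G1 onward. Deconvolve and maximum-project the Mad2 stacks, apply a Laplacian-of-Gaussian filter, and record each cell's maximum. Among fully degrading cells, s is the share in which this index exceeds 1.1 times the highest G1 value when sustained Clb2 decline begins.

Base your score on (1 − s) × N(degrading), divided by all cells followed, remembering that Mad2 reports attachment indirectly. The existing movies support only a score for APC/C activation.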